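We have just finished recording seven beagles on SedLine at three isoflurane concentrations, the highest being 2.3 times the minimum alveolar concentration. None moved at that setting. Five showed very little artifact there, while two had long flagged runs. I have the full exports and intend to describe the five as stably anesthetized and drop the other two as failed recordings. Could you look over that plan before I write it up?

All seven could be heavily suppressed. SedLine sometimes flags flat EEG without movement, but heavy suppression also occurs with little artifact. On limited evidence, average artifact at peak suppression lies below awake levels with isoflurane or propofol and well above them with sevoflurane, for unknown reasons.

Before describing or dropping any dog, read its raw trace alongside suppression ratio and muscle activity. Keep nearly flat stretches with quiet muscles and acceptable impedance as probable suppression, and review dose and blood pressure. Report suppression with and without the flagged runs, since removing them could understate it.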